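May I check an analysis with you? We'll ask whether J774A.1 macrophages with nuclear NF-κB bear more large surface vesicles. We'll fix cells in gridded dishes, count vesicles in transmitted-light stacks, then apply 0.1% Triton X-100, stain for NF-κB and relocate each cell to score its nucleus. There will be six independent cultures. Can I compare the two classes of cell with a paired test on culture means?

The usual objection is that neighbouring cells aren't independent, but your culture means take care of that.

What made me pause was having delicate surface structures in a protocol with an extraction, which can remove them and make them seem naturally scarce. Ribosomes split with EDTA lose some of their own proteins in that misleading way. On these macrophages, just 0.01% SDS plus 0.004% Triton detaches fixed vesicles, and even much gentler staining can remove around half.

To bias a count, though, the loss has to precede it. Your Triton will very likely strip vesicles, but their numbers will already be recorded. All you need afterwards is the nuclear signal, for which your permeabilization is standard.

Keep the protocol. Calculate mean vesicles per cell for each class within each culture, test the six paired differences, and report the average difference with its confidence interval.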